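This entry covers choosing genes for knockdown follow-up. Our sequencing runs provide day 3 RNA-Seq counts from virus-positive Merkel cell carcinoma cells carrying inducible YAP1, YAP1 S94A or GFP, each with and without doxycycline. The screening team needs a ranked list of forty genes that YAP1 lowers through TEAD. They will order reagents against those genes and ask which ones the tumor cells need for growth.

1. Calculate log2(induced/uninduced) for every gene in each line. Subtract the GFP value to obtain W for wild-type and M for S94A. GFP is the reference because S94A can be active, raising T antigen where wild-type lowers it.

2. Keep genes with W ≤ −1 and two-sided adjusted P ≤ 0.05. This requires wild-type itself to repress them.

3. Remove a candidate only if S94A also lowers it, which suggests stress or TEAD independence. Removing everything that responds to S94A would discard real targets that move in opposite directions.

4. Rank by W, most negative first, and list M alongside. This step most affects the order. The direct wild-type versus mutant contrast equals W − M, so it exaggerates repression and can spend reagents on genes that the mutant merely raises.

5. Inspect CCN1 and T antigen separately. Only wild-type should induce CCN1, and an approximate halving of T antigen may narrowly miss the cutoff.

6. Confirm leading candidates by qPCR in all three lines. Evidence for the mutant's opposite effect comes mainly from one cell line and cannot predict individual genes.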